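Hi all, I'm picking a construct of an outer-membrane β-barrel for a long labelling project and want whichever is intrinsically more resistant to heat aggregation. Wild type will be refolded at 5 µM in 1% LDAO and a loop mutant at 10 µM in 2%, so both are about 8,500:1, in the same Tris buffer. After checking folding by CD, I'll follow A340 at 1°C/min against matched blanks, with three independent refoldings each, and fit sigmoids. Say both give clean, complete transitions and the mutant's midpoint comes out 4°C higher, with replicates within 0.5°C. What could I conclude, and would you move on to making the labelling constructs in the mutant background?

The two samples share a detergent-to-protein ratio, but the mutant has twice the protein and twice the LDAO, about 87 mM against 44 mM. Sequence and solution conditions therefore change together.

A midpoint 4°C higher is well beyond the replicate scatter, so chance and refolding variability are poor explanations. CD argues against gross misfolding, matched blanks remove scattering from the detergent alone, and the common buffer and ramp give both samples the same Tris pH drift and heating history. None of these shows what wild type would do at 10 µM in 2% LDAO.

There is a case for thinking the comparison fair, or even conservative. Both detergent concentrations are far above the critical micelle concentration, so micelles per protein are similar, and more protein usually brings aggregation forward. However, a turbidity midpoint reflects the rates of unfolding, collision and particle growth, which a fixed ratio does not hold constant. Doubling LDAO can alter micelle interactions, the solubilisation of unfolded chains and the size of the aggregates that scatter light. Those effects could delay turbidity by more than the extra protein advances it. Their net direction is unknown, and a shift of a few degrees, with clean and reproducible sigmoids, is plausible for an identical sequence. Equal or lower mutant midpoints would be similarly ambiguous, since the higher protein concentration could conceal a real advantage.

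The result would establish only that the mutant preparation clouds later under its own conditions. That leaves a real risk of choosing the wrong background for a long project, when separating the explanations takes only a few more refoldings and ramps.

The labelling constructs should wait for a comparison at identical protein and LDAO concentrations, most simply by running the three wild-type refoldings at 10 µM in 2% as well. If the mutant remains clearly higher than replicate scatter allows, build in the mutant background. If the gap vanishes or reverses, keep wild type.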